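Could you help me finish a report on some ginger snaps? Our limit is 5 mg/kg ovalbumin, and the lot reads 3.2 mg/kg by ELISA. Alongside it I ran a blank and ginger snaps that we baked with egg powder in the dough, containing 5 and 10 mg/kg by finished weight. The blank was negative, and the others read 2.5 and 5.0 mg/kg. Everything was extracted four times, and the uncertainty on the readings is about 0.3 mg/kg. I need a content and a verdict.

Most people would divide the reading by the reference recovery, and here that is right.

That approach goes wrong when recovery comes from a reference far more concentrated than the sample. In baked food, recovery at a few mg/kg can be about half that near 100 mg/kg, so a factor borrowed from the higher level can let a failing lot through. Your references, however, contain 5 and 10 mg/kg, went through the bake, and give readings on either side of your sample. Both show 50% recovery, so one factor serves across this interval.

1. Calculate the content as 3.2/0.50 = 6.4 mg/kg ovalbumin.
2. Compare the lot with the reference at the limit. It reads 0.7 mg/kg higher, which is more than your stated uncertainty.
3. Report that the lot exceeds the limit, and do not release it.
4. Record the raw reading, the recovery and the reference levels, and carry the uncertainty of both reading and recovery into the corrected result.

You need no further reference bakes to reach this verdict.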